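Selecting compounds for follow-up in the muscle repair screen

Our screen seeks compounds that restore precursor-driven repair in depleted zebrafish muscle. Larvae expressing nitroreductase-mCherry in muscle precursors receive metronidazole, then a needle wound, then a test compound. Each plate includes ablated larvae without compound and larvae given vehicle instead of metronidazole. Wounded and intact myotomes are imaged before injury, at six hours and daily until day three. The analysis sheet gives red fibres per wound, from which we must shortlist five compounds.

1. Match individual fibres across stacks taken at constant settings. Totals cannot show how a fibre became red.
2. Remove fibres that were red before injury, because their label predates the repair being tested.
3. Remove fibres that turn red within hours at ablated wounds and subsequently fade. This is the essential correction. They have probably taken in mCherry from killed precursors without any fusion, so a compound that merely left fibres leakier could pass as a hit.
4. Do this in every ablated group. Unablated and unwounded controls lack the artefact, and its size may differ between compounds.
5. Count fibres gaining lasting label from roughly one to two days. Set the window from unablated larvae with matching wounds, because larger wounds heal more slowly.
6. Rank compounds by the increase in that count over ablated larvae without compound. List exclusions alongside it so that others can see their influence.
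7. Film shortlisted treatments at ten-minute intervals. Uptake is inferred from timing and conditions, and late label is only a candidate for repair, so look for a mononucleate cell joining a fibre as its label spreads.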